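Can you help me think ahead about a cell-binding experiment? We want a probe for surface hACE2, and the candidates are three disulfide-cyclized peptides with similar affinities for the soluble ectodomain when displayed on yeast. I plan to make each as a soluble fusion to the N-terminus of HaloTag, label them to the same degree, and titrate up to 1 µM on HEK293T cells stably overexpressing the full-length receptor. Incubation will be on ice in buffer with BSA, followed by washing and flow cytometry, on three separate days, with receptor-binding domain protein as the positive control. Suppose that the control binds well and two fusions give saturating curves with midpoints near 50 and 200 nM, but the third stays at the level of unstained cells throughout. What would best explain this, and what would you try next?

One possible concern is that HaloTag or its dye sticks to the cells or to hACE2. The third fusion argues strongly against this, since it carries the same tag and the same amount of label yet gives no signal at 1 µM. Tag binding would have to be substantial in two constructs and absent in the third. The two saturating curves are therefore best credited to their peptides.

The comparison with yeast changes both binding partners. The receptor goes from a soluble ectodomain to a membrane-bound dimer, which could hide an epitope, although its catalytic domain projects well clear of the membrane and remains largely exposed. The peptide also leaves the yeast secretory pathway, which forms disulfides efficiently, and acquires a new neighbour with cysteines of its own. A reduced or mispaired ring, clipping, or obstruction by the tag could abolish binding. These effects depend on sequence, so they need not affect all three alike. Equal labelling shows that HaloTag works, and the positive control shows that the receptor is present, but neither shows that the third peptide is active.

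Rapid dissociation during washing could also erase a signal. However, all three peptides have similar affinities on yeast, so complete loss of just one on ice is less likely.

The likeliest explanation is that the third peptide has lost activity as a soluble fusion, with a masked epitope as the runner-up. The next step is to test that fusion against the soluble ectodomain by biolayer interferometry, alongside a working fusion. Failure would call for checking intact mass and disulfide formation, then trying a longer linker, the opposite orientation or a synthetic cyclized peptide. Durable binding would instead point to epitope access on cells. Meanwhile, the 50 nM fusion is the lead probe, to be confirmed on parental cells and by competition with unlabelled peptide.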